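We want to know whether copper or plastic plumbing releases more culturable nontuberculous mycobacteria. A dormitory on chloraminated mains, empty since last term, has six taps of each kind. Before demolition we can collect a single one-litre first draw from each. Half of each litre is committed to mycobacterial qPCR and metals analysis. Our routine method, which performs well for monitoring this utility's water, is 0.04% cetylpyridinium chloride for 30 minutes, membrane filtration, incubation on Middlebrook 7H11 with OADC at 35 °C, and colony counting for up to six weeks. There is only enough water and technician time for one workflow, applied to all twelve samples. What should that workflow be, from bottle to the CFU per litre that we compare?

Think about what has happened inside these pipes. The water has stood for months, so its chloramine has probably decayed and biofilm organisms have had time to multiply. Your routine method works on the utility's ordinary water, but these first draws could hold far more organisms, and you cannot sample again.

Will other bacteria overrun the plates? That is a risk, but 0.04% cetylpyridinium chloride for thirty minutes is already a substantial treatment. A harsher, unfamiliar one would sacrifice more mycobacteria, perhaps especially those stressed by copper, while omitting it would invite overgrowth. I would keep it. The medium and temperature will miss some species, but nothing here identifies a better choice.

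The volume on each membrane is more troubling. At a hundred thousand recoverable CFU per litre, which is plausible after stagnation, filtering your 500 mL would deposit fifty thousand colony formers. Both plumbing materials could give uncountable lawns despite a large real difference, and you would find out weeks later. Yet some taps may yield very few, so one small volume is unsafe too.

Graded volumes solve this within one workflow. They need little water, share one decontamination step, and also thin out surviving contaminants. Five membranes per tap means sixty plates.

I would therefore mix each litre, remove the committed half, and put the culture half into sterile thiosulfate for processing that day. Apply your usual decontamination, then promptly filter the equivalents of 100, 10, 1, 0.1 and 0.01 mL, using dilutions for the small volumes. Rinse the membranes and incubate on 7H11 with OADC at 35 °C, reading weekly for six weeks. As the one added check, confirm representative colonies of each type by acid-fast staining. Divide confirmed counts on readable membranes by the litres of original water they received, reporting wholly overgrown samples as unreadable, and compare the six copper with the six plastic values on a logarithmic scale. I am fairly confident this will give countable results, although six taps per material will reveal only a sizeable difference.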